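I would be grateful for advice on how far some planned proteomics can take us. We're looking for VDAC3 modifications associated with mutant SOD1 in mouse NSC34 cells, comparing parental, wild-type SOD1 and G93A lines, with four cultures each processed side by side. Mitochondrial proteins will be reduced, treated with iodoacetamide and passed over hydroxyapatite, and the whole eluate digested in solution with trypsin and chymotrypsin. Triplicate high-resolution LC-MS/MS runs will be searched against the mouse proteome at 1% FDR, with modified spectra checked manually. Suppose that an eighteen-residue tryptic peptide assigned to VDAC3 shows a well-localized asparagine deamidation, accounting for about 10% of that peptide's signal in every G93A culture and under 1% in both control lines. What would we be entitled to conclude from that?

The instrument responds to a gain of 0.984 Da, which the fragment ions place on a particular asparagine. The natural carbon-13 peak of the unmodified peptide, 1.003 Da heavier, can imitate this. However, high resolution and manual inspection can distinguish the two, and the deamidated form usually elutes separately. Isotope misassignment would also affect all three lines alike.

The next question is whose peptide it is, because hydroxyapatite eluates also contain VDAC1 and VDAC2. Misattribution would require an identical or indistinguishable eighteen-residue sequence in another isoform. The isoforms are roughly 70% identical, so short shared peptides are plausible, but a complete match of this length is unlikely. The search against the mouse proteome would also list it as shared, so the existing output settles the point.

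Deamidation can also arise during reduction, alkylation and digestion at mildly alkaline pH, sometimes reaching 10% in susceptible sequences. If the cells carried no difference, though, the same peptide processed side by side should deamidate to a similar extent in every sample. The controls put that background below 1%. An artefact would need to be more than ten times greater in all four G93A cultures and in none of the eight controls, which is implausible under shared handling. Expressing the modified form as a fraction of its own peptide also largely cancels differences in VDAC3 abundance.

The result would therefore justify concluding that deamidation at this VDAC3 site is reproducibly increased in the G93A line, and very probably arose before sample processing. The wild-type SOD1 line argues against SOD1 overexpression alone as the explanation. The 10% figure is an approximate occupancy, since the two forms may ionize or digest differently. This is the association being sought, within these cell lines, and it does not establish that mutant SOD1 directly causes the modification or that channel function changes.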